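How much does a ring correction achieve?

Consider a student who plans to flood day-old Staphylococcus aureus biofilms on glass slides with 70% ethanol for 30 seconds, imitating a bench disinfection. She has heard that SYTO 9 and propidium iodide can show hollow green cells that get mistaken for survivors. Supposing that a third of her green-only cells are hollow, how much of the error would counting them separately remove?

The size of the adjustment can be calculated exactly, but its accuracy depends on what the rings are. Let I denote filled green cells without red, R cells with red interiors, and H hollow cells, all counted in images that resolve the rim. Replacing (I+H)/(I+R+H) with I/(I+R+H) divides the estimate by 1+H/I. For this student the factor is 1.5, so her figure falls by a third.

If every ring is damaged, this removes all the inflation that rings cause. Damage is the likeliest reading, although some rings could be living cells with poorly stained interiors, in which case the adjustment goes too far. It is thus a sensible first correction to try, with no guarantee of matching true survival.

Since outcomes differ among laboratories, she should compare high-resolution images of untreated, flooded and ethanol-killed biofilms with colonies from matched slides. A rise in rings alongside a fall in colonies supports scoring them as damaged. She should then report the adjusted value as an intact fraction, and let plating carry the survival claim.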